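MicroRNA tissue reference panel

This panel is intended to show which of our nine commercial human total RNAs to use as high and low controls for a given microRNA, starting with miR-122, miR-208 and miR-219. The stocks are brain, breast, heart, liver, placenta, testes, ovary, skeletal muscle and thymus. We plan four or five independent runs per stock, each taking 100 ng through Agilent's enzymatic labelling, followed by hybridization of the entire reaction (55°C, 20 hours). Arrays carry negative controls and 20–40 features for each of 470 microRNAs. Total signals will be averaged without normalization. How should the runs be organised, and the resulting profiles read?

Agilent labelling uses T4 RNA ligase to attach one fluorescent nucleotide to each dephosphorylated RNA's 3′ end, with DMSO loosening secondary structure. Could miR-208 or miR-219 escape labelling? Efficiency varies with sequence, but both have ligatable ends, so outright failure is unlikely. Any inefficiency would also be shared across tissues, preserving their ranking.

Label each replicate separately, and spread every stock across slides and days. Average the background-subtracted totals and compare each microRNA across tissues, treating signals at negative-control level as undetected. Expect liver to be the high control for miR-122, heart for miR-208 and brain for miR-219. For each low control, choose a stock consistently near background, probably thymus or placenta.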